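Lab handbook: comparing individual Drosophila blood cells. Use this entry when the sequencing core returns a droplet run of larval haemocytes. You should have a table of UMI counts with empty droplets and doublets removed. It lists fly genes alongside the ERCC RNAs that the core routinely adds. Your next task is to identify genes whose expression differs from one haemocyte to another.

1. **Set the ERCCs aside.** They can be considerably noisier than cellular transcripts, so using them to define noise hides real variation.
2. **Sum the fly counts in each of the n cells to get N.** Unequal depth inflates raw variance.
3. **For each gene's counts k, compute M = Σk/ΣN and V = ΣN(k/N − M)²/(n − 1).** Leave fractions unlogged, because the next step depends on that scale.
4. **Take V = M as technical noise, and fit nothing.** This step matters most. Endogenous sampling is almost Poisson after allowing for depth, whereas a curve through haemocyte genes counts biology as error.
5. **Simulate Poisson(NM) counts repeatedly.** The resulting V/M ratios let you choose a cutoff that controls false discoveries.
6. **Favour large ratios.** Highly expressed genes should also clear 1 + 0.01 × mean count, since slight technical excess can remain. Lysis differences may contribute too.
7. **Inspect a log-log plot of V against M.** This baseline has not held in every lab, so verify that faint genes hug the diagonal. Expect abundant genes to rise above it, and leave that excess alone.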